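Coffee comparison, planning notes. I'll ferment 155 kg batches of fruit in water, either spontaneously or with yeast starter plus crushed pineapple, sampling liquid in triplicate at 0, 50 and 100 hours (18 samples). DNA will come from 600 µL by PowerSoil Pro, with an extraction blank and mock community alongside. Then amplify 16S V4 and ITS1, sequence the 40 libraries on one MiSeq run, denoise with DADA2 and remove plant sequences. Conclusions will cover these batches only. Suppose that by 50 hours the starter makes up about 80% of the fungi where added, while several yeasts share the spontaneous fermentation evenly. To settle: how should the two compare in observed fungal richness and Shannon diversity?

Observed richness depends on detecting rare taxa, so I first wondered whether the starter would use up too many reads. Forty libraries on one MiSeq run should give roughly a few hundred thousand reads each. Even if only 50,000 fungal reads survived filtering, an 80% starter would leave 10,000 for everything else, and a fungus making up 0.1% of that remainder would get about ten. Only the rarest variants should drop out.

PowerSoil was designed for soil, and relies on having enough cells and breaking them mechanically. Fermenting liquid should be rich in yeast by 50 hours, and bead beating and inhibitor removal suit its tough cell walls and polyphenols. It also carries coffee and pineapple DNA, but plant sequences would have to take well over 90% of the reads to leave you short. That is conceivable at time zero, but unlikely once the yeasts have grown.

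ITS1 length also varies among yeasts. If your starter is Saccharomyces, its long amplicon may be underrepresented, or lost if the paired reads cannot overlap. Using 2 × 300 reads without aggressive truncation normally preserves it, and a mock containing Saccharomyces would reveal any serious loss.

You should therefore see clearly lower Shannon diversity in the inoculated batch at 50 hours. As a rough illustration, five equally abundant yeasts give 1.6 in natural log units, whereas an 80% starter with those five sharing the remainder gives 0.8. Observed richness should differ much less, being similar or modestly lower with the starter when compared at equal fungal read depth. Dominance mainly reduces evenness, and the other fungi still count towards richness as long as their DNA remains detectable.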